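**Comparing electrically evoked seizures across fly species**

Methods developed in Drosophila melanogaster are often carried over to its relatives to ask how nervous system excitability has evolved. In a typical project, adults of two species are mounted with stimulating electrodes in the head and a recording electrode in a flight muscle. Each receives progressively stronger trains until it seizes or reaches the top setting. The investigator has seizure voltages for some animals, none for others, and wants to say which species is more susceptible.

An animal that withstands the whole series does not necessarily have a high threshold. In melanogaster, trains too weak to cause a seizure can apparently suppress later ones, even five minutes afterward. The effect ranges from negligible in some genotypes to making a susceptible line look largely resistant. It rests on sparse evidence and cannot be assumed in another species, but it could distort the comparison. The essential check is to start separate animals above the typical threshold.

Begin by piloting low and high starts in both species. If seizures are scarce, raise the starting voltage in fresh animals before trying longer pulses. Then assign each species randomly to two schedules with the same ceiling. Where responders usually seize at 10 to 15 V, suitable series are 5 to 30 V and 20 to 30 V, both in 5 V increments. Very sensitive stocks need 1 V increments from 1 V.

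At each level, apply 0.1 ms pulses at 200 Hz for 2 s. Allow five minutes between trains and finish at the first seizure. Verify with single pulses that the giant fiber pathway still responds, since a failed preparation also stays quiet.

Analyze the share of animals that seize, comparing species within each schedule by Fisher's exact test. Give low-start seizure voltages separately, labeled as coming from responders only. The high start cannot measure thresholds beneath its first step.

To quantify dependence on schedule, subtract the high-start species difference from the low-start species difference. The standard error is approximately √Σ[p(1−p)/n], where p and n are each of the four groups' seizing fraction and size. Groups of twenty give a 95% margin of around 40 percentage points.

A species that resists both schedules is plausibly less susceptible at baseline. Resistance only on the longer one points toward stimulation history, and delaying a high-start group by 15 minutes tests whether time mounted explains it instead. Use a single ladder or a censored threshold model only after the schedules demonstrably agree.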